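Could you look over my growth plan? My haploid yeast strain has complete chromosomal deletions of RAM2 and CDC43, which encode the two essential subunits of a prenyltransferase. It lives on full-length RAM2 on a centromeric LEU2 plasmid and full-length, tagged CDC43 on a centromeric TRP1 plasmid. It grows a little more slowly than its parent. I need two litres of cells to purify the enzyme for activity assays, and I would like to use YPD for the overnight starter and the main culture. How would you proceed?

Go ahead with YPD. Rich medium becomes a problem when a strain lives on two overlapping pieces of one essential gene. Recombination through the overlap can then rebuild the intact gene, make one plasmid dispensable and produce faster cells that take over. Such a strain needs selection for both markers throughout.

Your plasmids carry two different, complete genes, so there is no split gene to rebuild. Neither subunit can replace the other, and a cell that loses either plasmid soon stops dividing. Viability therefore maintains the two genes you need.

1. Streak the frozen stock and inoculate a YPD starter from a fresh colony at 30°C.
2. Measure the doubling time in YPD, and allow that time multiplied by log2(target OD/starting OD) for the main culture.
3. Inoculate two litres at OD600 0.05 and harvest in logarithmic phase. Reaching 0.8 takes four doublings.
4. Purify through the tag, and confirm on a gel that both subunits are present, as you would for any complex, before measuring activity.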